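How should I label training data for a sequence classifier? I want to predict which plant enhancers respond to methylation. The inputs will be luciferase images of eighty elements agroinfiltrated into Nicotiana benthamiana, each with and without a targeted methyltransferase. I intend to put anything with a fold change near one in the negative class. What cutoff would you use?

A leaf reporter that looks unchanged with a methyltransferase can still dim markedly under targeted demethylation. That is known for one methylation-activated Arabidopsis element in N. benthamiana, so treat your elements' starting methylation as unknown. No cutoff would separate such an element from your true negatives.

Run dCas9-TET1cd alongside the methyltransferase, testing a central guide and both end guides separately, with dead-TET1cd and scrambled-guide controls. Label changes that require active, targeted enzyme as positives, and keep elements with only a flat methyltransferase result out of the training set.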